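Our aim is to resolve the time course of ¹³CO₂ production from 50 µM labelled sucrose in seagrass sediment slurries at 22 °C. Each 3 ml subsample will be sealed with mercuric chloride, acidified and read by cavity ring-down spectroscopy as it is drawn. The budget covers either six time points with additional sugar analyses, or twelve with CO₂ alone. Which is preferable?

Your subsamples contain both cells and unused substrate, and such mixtures can keep reacting after the nominal time. Roots, for instance, degrade an applied chitin signal while their response to it is still being recorded. In stored slurry, cells can withstand mercury and inflate ¹³CO₂, so vials must be checked against the sugar remaining in frozen partners.

That artefact needs time between withdrawal and measurement, however, and you acidify and read each sample on the spot. Sugar analyses would halve your time resolution to guard against a storage period that doesn't exist. Take the twelve time points with CO₂ alone.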